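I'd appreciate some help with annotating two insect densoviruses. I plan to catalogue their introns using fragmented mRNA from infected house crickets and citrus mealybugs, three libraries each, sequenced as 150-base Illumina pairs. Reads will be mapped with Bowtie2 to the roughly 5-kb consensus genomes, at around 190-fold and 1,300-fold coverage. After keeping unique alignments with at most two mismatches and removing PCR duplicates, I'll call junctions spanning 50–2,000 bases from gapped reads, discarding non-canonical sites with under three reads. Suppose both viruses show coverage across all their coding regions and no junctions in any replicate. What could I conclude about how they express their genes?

The deciding issue is whether your pipeline could report an intron if one were present. Bowtie2 is not splice-aware. Its gaps model short insertions and deletions, and with ordinary settings it will not align a read across a missing stretch of 50–2,000 bases. Junction-spanning reads will be left unaligned, soft-clipped in local mode, or forced into poor alignments that your mismatch filter removes. This would affect essentially every intron in your range, regardless of depth or replication.

Coverage across all coding regions does not rescue the inference. Unspliced and alternatively spliced transcripts can cover introns, as can any viral DNA carried into the libraries, so continuous coverage is compatible with substantial splicing.

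Splice-aware programs such as TopHat2 can miss or invent junctions through the way they split reads, but you are running Bowtie2 alone. Such errors would mainly affect marginal calls in a reanalysis and would not explain this blank result.

You could conclude that the coding regions are probably transcribed, provided DNA was removed, but nothing about whether the transcripts are spliced. In particular, you could not infer that these viruses rely only on leaky scanning or alternative promoters. Splicing is established in densoviruses, including the house cricket virus, so I would expect real junctions to have been missed. Remap the original reads with STAR or HISAT2 against host and viral sequences, allowing your intron range. Check that known host introns are recovered, then confirm the main viral junctions by RT-PCR and sequencing, with a control lacking reverse transcriptase.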